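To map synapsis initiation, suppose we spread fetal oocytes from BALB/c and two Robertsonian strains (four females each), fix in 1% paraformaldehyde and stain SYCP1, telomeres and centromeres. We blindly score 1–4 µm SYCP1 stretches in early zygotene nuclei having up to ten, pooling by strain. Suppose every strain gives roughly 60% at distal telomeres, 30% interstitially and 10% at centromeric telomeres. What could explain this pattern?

Short SYCP1 stretches serve as proxies for initiation sites, so the first question is whether pooling mixes early and later events. Nuclei with ten stretches contribute more observations and may be further along than those with one. However, ten short stretches among twenty chromosome arm pairs still represent early synapsis. To create a sixfold distal excess, later events would need a sharply different preference within that narrow window. More plausibly, they add interstitial sites and dilute the excess. Comparing nuclei with one to three stretches against the rest would show any drift.

Extension also blurs position, since a 4 µm stretch touching a telomere may have begun some distance inside it. This limits the claim to initiation at or near the distal end, but does not readily explain why one end is favoured so strongly.

Robertsonian fusions change the available sites, because each removes two centromeric ends while retaining both distal ends. This could lower the centromeric share in strains with many fusions, so their counts should be expressed per available end, with fused centromeres scored separately. It cannot explain BALB/c, where the two kinds of end are equally numerous and the ratio is still six to one.

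The likeliest explanation is therefore a real preference for synapsis to begin near distal telomeres, with some interstitial initiation and a delay near centromeres. Telomere attachment to the nuclear envelope and bouquet movement help homologous ends meet, but both ends attach, so the asymmetry needs another cause. Pericentromeric heterochromatin is the natural candidate, since it has few of the recombination-initiating breaks that promote synapsis in mice and clusters with that of nonhomologous chromosomes. Interstitial stretches would reflect recombination sites along the arms. The agreement between strains suggests that the distal preference survives these fusions, although the counts alone cannot separate distal promotion from centromeric inhibition.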